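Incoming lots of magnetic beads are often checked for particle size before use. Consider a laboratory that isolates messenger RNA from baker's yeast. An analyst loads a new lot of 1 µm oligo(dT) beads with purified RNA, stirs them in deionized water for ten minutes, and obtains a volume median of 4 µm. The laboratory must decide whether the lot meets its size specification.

This reading cannot justify rejection, because water is an unreliable single-bead reference. RNA-loaded beads can agglomerate there to roughly 3–6 µm within minutes despite vigorous stirring. Contrary to what salt screening predicts, they remain near 1.1 µm in Tris containing 0.5 M LiCl and 1% SDS. The analyst should suspend them in that binding buffer, disperse them with a sonication probe, and size them immediately and every five minutes while stirring. The lot is judged on those readings. Since bead types may differ, microscopy should confirm that the particles are single.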